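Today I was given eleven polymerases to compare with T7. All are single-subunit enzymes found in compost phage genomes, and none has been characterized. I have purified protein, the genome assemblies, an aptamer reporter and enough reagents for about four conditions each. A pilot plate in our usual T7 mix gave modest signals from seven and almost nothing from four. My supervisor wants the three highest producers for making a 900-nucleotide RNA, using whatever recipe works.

A newly mined polymerase can have a narrow optimum around pH 6.5 and show only a half to a sixth of its output in T7 mix. I therefore cannot pick three from the pilot. Even going down to 7.0 could leave most of that activity hidden.

First I will check the templates. Each promoter should be a consensus from regions upstream of several genes in its own phage, since simply clipping a window ahead of the capsid gene risks losing part of it.

My main decision is to spend all four conditions on pH. All eleven enzymes and T7 get 6.5 and 7.5, followed by 6.0 and 8.0. I will stay at 37 °C, as nothing about these sources suggests cold adaptation. Tris will not hold the acidic values, so I need 40 mM MES for the lower pair and HEPES for the upper pair. I will check pH in warm mixes containing NTPs and magnesium, and reserve a little material to compare both buffers at a shared pH.

Anything weak but active gets a half-unit series from 6 to 9 before I abandon it, even if that means ordering reagents. If its maximum falls at an end, I will go further. Promoter, temperature and magnesium tuning come afterward.

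The aptamer also responds to pH, so I will dilute finished reactions into the same neutral dye buffer. Each score will be the candidate's highest blank-subtracted reading divided by T7's highest.

Finally, the leaders must make our 900-nucleotide RNA. I will multiply purified mass by the full-length fraction on a denaturing gel and choose three on that basis. If double-stranded RNA matters to us, I will compare that too, with T7 at the same pH.

Support for acidic optima is still sparse, so I cannot assume these enzymes have them. The 6.5 wells will tell me.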